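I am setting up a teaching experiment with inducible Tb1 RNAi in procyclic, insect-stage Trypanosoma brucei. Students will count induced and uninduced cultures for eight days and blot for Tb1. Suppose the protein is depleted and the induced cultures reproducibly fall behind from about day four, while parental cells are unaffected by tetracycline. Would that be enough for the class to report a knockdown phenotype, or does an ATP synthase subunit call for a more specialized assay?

Yes, that would be enough. The case that calls for more is the bloodstream form, which can lose over 90% of Tb1 with no visible change in growth or TMRE staining. There you would expose the defect with carboxyatractyloside, an ADP/ATP carrier inhibitor whose IC50 falls at least tenfold, compared with about twofold for oligomycin. You would then confirm the loss of complexes on native blots.

Your cells are insect-stage, and in your scenario they already slow down. The ordinary measurement has revealed the phenotype, so a drug challenge is unnecessary.

Have the students count replicate cultures at the same time each day and dilute them to keep them in exponential growth. They should multiply each density by the cumulative dilution factor, plot the result on a logarithmic axis and compare slopes from day four onward. Show the Tb1 blot beside the curves, along with the parental control that excludes an effect of tetracycline itself.

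With those results, the class should report that Tb1 knockdown slows procyclic growth under its culture conditions.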